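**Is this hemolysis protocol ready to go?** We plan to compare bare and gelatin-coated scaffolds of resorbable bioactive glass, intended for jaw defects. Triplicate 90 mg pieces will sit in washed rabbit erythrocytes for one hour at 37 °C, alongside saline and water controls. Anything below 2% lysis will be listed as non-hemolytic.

**Best answer:** Not quite. You are judging a continuing process at a deadline suited to quick ones, when "slow" and "never" still look alike. Methane-producing cultures pose this problem: for unknown reasons they can digest carbon-13-labelled hexadecane weeks later than the ordinary compound, so the customary harvest catches too little label.

Your glass keeps dissolving after the hour, so I suspect you could miss damage and a coating effect. Calcium magnesium silicate scaffolds can all pass at one hour yet differ widely in lysis by 24, probably because they keep altering the liquid.

To find out for glass, run separate triplicates for 1 and 24 hours. Give each time its own saline control, water-lysed control and cell-free scaffold blanks. Report both, and compare the scaffolds on the later reading.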